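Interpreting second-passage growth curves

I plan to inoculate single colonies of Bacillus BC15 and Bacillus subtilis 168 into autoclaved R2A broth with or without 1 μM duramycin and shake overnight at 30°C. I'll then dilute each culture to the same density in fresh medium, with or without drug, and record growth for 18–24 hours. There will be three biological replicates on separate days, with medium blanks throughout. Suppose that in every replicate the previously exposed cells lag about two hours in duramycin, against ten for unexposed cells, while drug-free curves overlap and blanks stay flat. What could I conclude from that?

An eight-hour difference in lag is large. With a doubling time of roughly 40 to 60 minutes, it corresponds to eight to twelve doublings, or a several-hundredfold to several-thousandfold difference in the effective starting population if survival alone explains it.

One possible concern is that equal optical densities conceal different viable counts or growth phases, since the exposed overnight culture probably started growing later. However, differences in viability or readiness sufficient to produce this gap should also separate the drug-free curves, and those overlap. Growth phase could influence susceptibility itself, but a fresher, actively growing culture would generally be no better protected than a stationary one.

Carry-over is another possibility. Transferred duramycin would add slightly to the dose and lengthen the lag, which is the wrong direction, while protective material in spent medium would be heavily diluted. Contamination is also a poor explanation, given flat blanks and the same result from separate colonies on three days.

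The supported conclusion is that one passage in 1 μM duramycin reproducibly yields a population that is less susceptible on re-exposure, with no evident growth cost in drug-free R2A. This also suggests that the ten-hour lag reflects the emergence of less susceptible cells, rather than simply the drug decaying. The curves do not distinguish reversible physiological adaptation from selection of mutants, or identify a mechanism. Passaging several isolated survivors without drug for a few tens of generations, then repeating the challenge and measuring inhibitory concentrations, would show whether the change is stably inherited.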